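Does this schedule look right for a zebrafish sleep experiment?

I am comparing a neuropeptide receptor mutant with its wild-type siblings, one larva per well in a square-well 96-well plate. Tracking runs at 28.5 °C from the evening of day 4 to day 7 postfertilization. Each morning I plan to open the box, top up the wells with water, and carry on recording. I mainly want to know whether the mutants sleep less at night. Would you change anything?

The morning top-up stands out, because it means salts concentrate all day and are then suddenly diluted. A well that loses a fifth of its water becomes 25% saltier. Refilling also disturbs the fish.

Seal the plate instead. Oxygen is the natural worry, but experience shows no evident harm at these ages, and behavior is reportedly stronger and longer lasting. That benefit is unquantified, and steadier salinity is only the likely explanation.

Fill the wells to about the rim with embryo medium, roughly 650 µL. Dry the rims, lay optical qPCR film from edge to edge, and press around every well. Bubbles can confuse tracking, so record and exclude wells that have them. A pilot plate will tell you how many spare larvae to load.

Set movement thresholds through the film, checking against video in light and darkness. Then leave it sealed, without feeding or refilling. On day 7, inspect the larvae and drop any further bubbly or leaking wells before comparing genotypes. Your wild types should still be highly active by day. If they fade, check health, temperature, and the seal.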